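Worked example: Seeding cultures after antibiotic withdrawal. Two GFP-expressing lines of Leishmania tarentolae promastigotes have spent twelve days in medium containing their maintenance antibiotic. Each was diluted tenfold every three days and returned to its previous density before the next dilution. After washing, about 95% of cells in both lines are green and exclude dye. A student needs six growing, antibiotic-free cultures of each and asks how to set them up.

Counts like these arise because an intact membrane keeps dye out and GFP in. Neither signal requires cell division. When a drug leaves a population quiescent, many cells can therefore score as viable although they will never multiply again. In that case, staining may even rank lines in the wrong order, and one must measure the fraction of cultures that regrow for each line and schedule.

Here, however, both lines repeatedly made up a tenfold dilution while the drug was present. That takes a little over three doublings per passage, so the stained cells come from actively dividing populations. There is no arrest from which they must recover, and the ordinary viable count is a sound basis for seeding.

Calculate the inoculum volume as the target density multiplied by the final volume, divided by the viable density of the stock. To seed 10 mL at 1 × 10⁶ cells per mL from 2 × 10⁷ viable cells per mL, combine 0.5 mL of stock with 9.5 mL of medium. Start six flasks per line, with the usual spare for contamination.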